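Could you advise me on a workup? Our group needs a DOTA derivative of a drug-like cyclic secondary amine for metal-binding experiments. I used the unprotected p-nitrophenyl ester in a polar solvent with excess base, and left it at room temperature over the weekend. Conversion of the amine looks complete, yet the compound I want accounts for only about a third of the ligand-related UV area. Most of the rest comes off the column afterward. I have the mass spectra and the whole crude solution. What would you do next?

Keep that solution as it is, because a short period of heating may turn most of those late peaks into your compound. This coupling can yield conjugate with one to three extra p-nitrophenyl groups attached to the chelator. Going straight to HPLC would remove them as impurities and cost you all the ligand they contain.

1. Add 386.18 to your amine's monoisotopic mass to obtain the product mass. Look for that value and for companions 121.02, 242.04 and 363.06 higher. For doubly charged ions, the interval is 60.5. If there are no companions, omit the heating, as your late peaks have another cause.

2. Unless you know that your ligand withstands warm base, try the next step on a few drops.

3. Stir the crude solution at 70 °C for 3 hours. This is the step that recovers your yield. Postpone evaporation and acidification, since taking away the base is expected to slow the cleavage.

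4. Let a sample cool and inject it. You want to see the companions gone and a larger product peak. Do not judge progress by p-nitrophenol, which also comes from unused reagent.

5. If companions survive, carry on heating and sample hourly, stopping if the ligand starts to break down. For a very dry solution, adding a little water is plausible but unproven, so test it on a small portion.

6. Cool the batch, strip the solvent and purify on C18 using water/acetonitrile with 0.1% TFA. Follow 317 nm to see where p-nitrophenol elutes.

7. Lyophilize the fractions that are 95% pure or better and show no adducts or metal complexes.

The time and temperature are a workable starting point, and I cannot promise a particular improvement. Nitrophenyl groups inflate the late peaks' UV areas, so measure your gain from the product peak at matched dilutions before and after warming.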